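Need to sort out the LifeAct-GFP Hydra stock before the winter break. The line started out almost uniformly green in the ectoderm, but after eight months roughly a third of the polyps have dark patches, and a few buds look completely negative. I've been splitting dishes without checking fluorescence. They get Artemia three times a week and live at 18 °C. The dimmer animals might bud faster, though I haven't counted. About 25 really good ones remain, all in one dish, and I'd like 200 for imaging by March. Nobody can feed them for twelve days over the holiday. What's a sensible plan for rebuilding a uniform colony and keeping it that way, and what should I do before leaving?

Rebuild from your 25 good animals, and don't worry about the holiday. Healthy Hydra easily tolerate twelve days without food at 18 °C, and 200 by March needs only three doublings.

The patches most likely reflect mosaicism. Each bud inherits a sample of its parent's ectoderm, so negative cells can take over through unselected splitting, especially if they grow faster. Silencing is also possible, but selection is the remedy either way, so you needn't count budding rates.

Before leaving, inspect all 25 from every side under fluorescence and divide the fully green ones among three or four clean dishes, with at least 5 to 10 mL of medium per animal. Keep the best five or so individually as founders. Give the last feed two days before you go, rinse several hours later, and move them to fresh dishes on your last day, since rotting Artemia are a greater danger than hunger. Cover them to limit evaporation and use two incubators if possible. Keep a dish of the best patchy animals separately as insurance.

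They will be smaller when you return. Change the medium, give a light meal, then feed five or six times a week, cleaning after each meal. Budding should resume within a week or two, after which doubling every five to seven days is a reasonable planning figure. Aim for 300 to allow for culling, and count in late January. If you have fewer than about 75, feed daily and raise the temperature to 20 or 21 °C.

From then on, screen weekly and at every split, keeping a master stock of 20 to 30 uniform animals apart from the imaging colony. If the founders keep producing patchy offspring, select buds arising from their greenest regions over several generations, or cut out fully green pieces of body column and let them regenerate. Should that fail, request fresh animals from the source lab by early February.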